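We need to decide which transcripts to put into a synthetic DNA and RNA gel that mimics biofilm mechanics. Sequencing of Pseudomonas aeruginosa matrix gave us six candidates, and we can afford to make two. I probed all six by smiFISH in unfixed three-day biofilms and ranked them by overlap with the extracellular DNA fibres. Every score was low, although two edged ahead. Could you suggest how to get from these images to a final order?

Hold the order until you have repeated the ranking on partly digested biofilms. Fibre DNA conceals the RNA bound to it, so your present scores may be mostly background. A transcript that is plentiful on the fibres could easily have come last.

First, establish a working dose, with lasB as a positive reference. Grow static biofilms to one age between three and five days, and rinse them gently with no fixative or permeabilising agent. Expose them to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I at 37°C for 30 minutes, using 100 mM Tris, pH 7.5, with 25 mM MgCl2 and a CaCl2 supplement.

Next, rinse once with nuclease-free water and equilibrate at 22°C for 15 minutes in fresh 40% formamide in 1× SSC. Add 100 µL of hybridisation mix with FLAP-annealed probes, and keep the samples sealed and dark overnight at 37°C. Follow a gentle wash with 15 minutes in 2 µM TOTO-1, then image with the fibres setting the contrast.

Pick the mildest digestion giving convincing signal on fibres that remain continuous beside the undigested reference. Expect this near 0.05–0.1 mg/mL, with fragmentation becoming a problem towards the higher figure.

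Now probe all six candidates using exactly that dose, time and enzyme lot. This is essential, because overlap climbs steeply with digestion and unequal treatment could reorder your list. Include equally digested scrambled, FLAP-only, sense-strand and, where available, knockout controls. Confirm that ssrA labels only cells.

Finally, threshold the images and calculate Manders overlap as probe intensity on DNA-positive pixels divided by all probe intensity. Order the two candidates whose overlap and fibre brightness most consistently exceed their controls across independent biofilms.

This approach has been established for only a handful of transcripts in one laboratory strain, and it reports accessible RNA. Treat close scores as ties, and let your gel measurements decide whether either transcript affects mechanics.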